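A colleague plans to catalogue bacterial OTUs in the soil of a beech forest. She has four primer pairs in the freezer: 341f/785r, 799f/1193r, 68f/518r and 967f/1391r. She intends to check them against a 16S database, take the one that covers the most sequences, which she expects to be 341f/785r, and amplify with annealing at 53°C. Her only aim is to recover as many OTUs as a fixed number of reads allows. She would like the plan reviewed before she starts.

Choosing by database coverage causes trouble when the prediction is used to say how large a share of the reads some group will take. Coverage tallies the sequences that pass a matching cutoff, while read share reflects amplification relative to everything else in the tube. In forest soil at 53°C, for example, 967f/1391r is predicted to cover Bacteroidetes poorly but gives them a larger share than qPCR does. A project reporting phylum proportions would therefore need group-specific qPCR on its own extracts.

Her project asks only for the number of OTUs, and on that question the prediction picks the right pair from her four. In forest soil, 341f/785r leads on both predicted coverage and recovered richness. The order lower down is less dependable, since 967f/1391r recovers about twice the richness of the better-covering 68f/518r, but she will use only the winner. A panel of qPCR assays would answer a question she is not asking.

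The plan is approved as written. She should run the database check and proceed with 341f/785r.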